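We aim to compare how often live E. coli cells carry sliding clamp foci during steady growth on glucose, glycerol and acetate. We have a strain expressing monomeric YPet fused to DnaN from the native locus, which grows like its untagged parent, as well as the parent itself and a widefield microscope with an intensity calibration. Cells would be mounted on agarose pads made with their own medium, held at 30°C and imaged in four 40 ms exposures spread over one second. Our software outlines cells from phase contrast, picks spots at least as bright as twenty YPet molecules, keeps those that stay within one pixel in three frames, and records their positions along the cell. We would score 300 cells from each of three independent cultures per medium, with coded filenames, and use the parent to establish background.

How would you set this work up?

The comparison depends on whether a bright, stationary spot really represents clamps loaded on DNA. Freely diffusing DnaN should blur over 40 ms, and a chance fluctuation is unlikely to reach twenty YPet equivalents at the same place in three frames. Autofluorescent granules could pass both filters and might vary with carbon source, but the parent grown in each medium would expose them.

Aggregates of the fusion are the more serious lookalike, because they would be bright, still and absent from the parent. A monomeric tag, native expression and normal growth all make them unlikely, though not impossible. You are also recording positions, so you could see whether spots collect at the poles, as aggregates tend to, or near midcell and the quarter positions, as replisomes do. I see little reason to add a replication-arrest experiment in advance.

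Fewer foci on acetate could in principle reflect poorer detection instead of more time spent between rounds of replication. However, active forks generally accumulate tens of clamps, each carrying two tags, so most should clear your threshold, and the calibrated intensities will show whether spots crowd against the cutoff in any medium. Chromosomal movement over one second is usually around a typical pixel or less, and four short exposures should cause modest bleaching. Pads made with the growth medium and held at 30°C limit the risk of a nutritional shift during mounting.

Two sister forks may merge into one spot, and clamps linger briefly after synthesis ends. These effects would matter for counting forks or timing termination, but they hardly affect your stated question of how often cells carry foci.

I would set it up just as you describe, reporting the fraction of cells with at least one focus and comparing media using the three independent cultures as replicates.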